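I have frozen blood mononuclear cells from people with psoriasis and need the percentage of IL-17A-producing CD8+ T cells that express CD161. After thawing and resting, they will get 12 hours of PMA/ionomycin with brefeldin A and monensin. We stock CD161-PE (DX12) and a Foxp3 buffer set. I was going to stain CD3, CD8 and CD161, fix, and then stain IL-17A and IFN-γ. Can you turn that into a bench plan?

That order would make your percentage too low. PMA/ionomycin depletes surface CD161, apparently by internalization, but DX12 can recover signal once the cells are permeabilized.

1. Stain for viability, CD3 and CD8.
2. Fix and permeabilize with your Foxp3 set, then block Fc receptors.
3. Add DX12 alongside both cytokine antibodies in permeabilization buffer for 30 minutes at 4°C.
4. Wash twice in that buffer and acquire.

Report the fraction of IL-17A+ CD8+ cells positive for surface plus intracellular CD161. Full recovery is unproven, so compare overall CD161+ frequencies with identically processed unstimulated cells.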